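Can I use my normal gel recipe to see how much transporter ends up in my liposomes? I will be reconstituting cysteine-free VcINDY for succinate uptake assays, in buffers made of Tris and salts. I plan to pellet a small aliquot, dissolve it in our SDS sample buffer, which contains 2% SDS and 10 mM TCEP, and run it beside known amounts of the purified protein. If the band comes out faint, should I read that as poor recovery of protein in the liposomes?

Most people would simply run the gel and compare the band with the standards, and that is right here.

TCEP causes trouble when this protein has to work. At 5 mM, it abolishes succinate uptake by cysteine-free VcINDY in liposomes. Yours goes only into an aliquot that is being dissolved in SDS, where native activity is irrelevant. The vesicles you will use for uptake never meet it.

Pellet a known volume of liposomes and dissolve the pellet thoroughly in your sample buffer. Prepare a dilution series of purified protein in the same buffer, spanning the amount you expect. Avoid boiling, which often aggregates membrane proteins. Run everything on one gel, stain it, and read your band against the linear part of the standard curve. Divide that amount by what the lane would hold if all the input protein had been recovered.

A band that is faint relative to that expectation means that little protein came down with the liposomes. Keep your sample buffer as it is and run the gel.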